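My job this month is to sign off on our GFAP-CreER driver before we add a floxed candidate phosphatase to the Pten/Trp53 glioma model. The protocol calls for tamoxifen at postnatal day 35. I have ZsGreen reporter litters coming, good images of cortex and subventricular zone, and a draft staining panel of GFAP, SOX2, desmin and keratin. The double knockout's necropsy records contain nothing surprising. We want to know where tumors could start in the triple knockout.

The draft panel can only confirm lineages I already expect. If the reporter lit up a vessel's lining, I would probably call it an endfoot or a Schwann cell and move on. Yet GFAP-CreER can recombine in a small proportion of skin endothelium.

Do the necropsy records cover that? They don't, because Pten/Trp53 loss leaves those vessels free of lesions, while the additional loss of Ptpn12 can bring angiosarcoma close to full penetrance. Our candidate might or might not be similarly permissive. The evidence is from one mostly FVB line, with no precise labeled fraction, so I need our own numbers.

First, I'll induce reporters on day 35 with the study's doses and leave some littermates uninduced.

Second, I'll collect brain and the remaining organs, making sure to get mediastinum and skin from the head, feet and perianal area. Everything gets sectioned, whether it glows or not.

Third, CD31 goes into every panel, beginning with skin, and PROX1 will separate lymphatic from blood vessels.

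Fourth, and most important, I'll choose vessels in the CD31 channel before turning on green. Browsing for bright cells would keep leading me back to glia. I'll use confocal stacks and ERG-positive nuclei to make sure a hit isn't a pericyte or an overlying process.

Fifth, I'll record double-positive cells per endothelial cell counted at each site. A zero among N only sets a 95% upper bound around 3/N, so I need roughly 3,000 cells to exclude 0.1%. I'll distribute them over sections and animals in case labeling is patchy.

Sixth, if there are hits, I'll stain CD31 with Cre to look for ongoing expression and ask animal care staff to watch for dark skin lesions. Those could cost us mice before gliomas appear.

Should vascular tumors develop, I'll look for malignant histology with CD31 present and PROX1 absent, confirm recombination by PCR, and propose the same deletions under Tie2-CreER to test an endothelial origin.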